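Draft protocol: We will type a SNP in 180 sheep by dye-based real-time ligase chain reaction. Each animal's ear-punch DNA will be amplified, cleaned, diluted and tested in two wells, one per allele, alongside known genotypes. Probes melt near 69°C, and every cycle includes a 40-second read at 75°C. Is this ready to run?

Comments: The enzyme stays active while the instrument measures, so reading time is also reaction time, and any mistakes get amplified. Even above their melting temperatures, probes are probably joined falsely during the read. That matters when the true signal is barely above background, as with rare alleles in pooled DNA, where ten extra seconds can roughly triple the detection limit.

Here, however, each well represents one sheep, so an allele makes up none, half or all of the template. Background equivalent to a fraction of a percent may well arise, but cannot move an animal between those classes. Go ahead as drafted.

1. Assemble both reactions for each animal and control.
2. Cycle with the existing probes and 40-second read.
3. Call each genotype by comparing its two threshold cycles with those of the controls.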